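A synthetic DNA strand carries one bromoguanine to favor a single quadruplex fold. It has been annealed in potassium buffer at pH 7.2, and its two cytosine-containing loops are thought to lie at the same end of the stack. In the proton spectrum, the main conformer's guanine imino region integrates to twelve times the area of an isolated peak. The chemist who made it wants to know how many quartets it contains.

Each quartet has four Hoogsteen imino protons. If one proton gives area a, a conformer with n quartets gives total area A = 4na, so n = A/(4a). Using areas allows for overlap, but assumes that every proton is visible.

Now stack a loop C•C pair on an outer quartet. Pairing lifts cytosine's pKa above about 4.2, letting protonated and neutral pairs interconvert nearer neutrality. The four neighboring iminos then jump between frequencies. Over microseconds to milliseconds, those jumps can broaden them into the baseline, leaving A = 4(n − 1)a. Twelve protons therefore fit either three quartets or four.

Cooling may never reach slow exchange, but the broadening shrinks when one protonation state dominates. So measure the same folded sample at pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, without reannealing. Evaluate n where intensity is greatest, probably below pH 6, since alkali also removes iminos through solvent exchange.

This mechanism is inferred from limited evidence. Carry the count back to neutrality only if the remaining fingerprint and aromatic conformer ratios persist.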